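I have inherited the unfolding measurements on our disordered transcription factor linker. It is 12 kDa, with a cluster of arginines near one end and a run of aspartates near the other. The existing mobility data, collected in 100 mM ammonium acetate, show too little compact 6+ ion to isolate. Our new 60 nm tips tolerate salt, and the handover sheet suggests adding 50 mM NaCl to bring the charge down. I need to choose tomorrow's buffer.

Those clusters probably hold the chain together by attracting each other. Salt would screen them, giving me more extended, highly charged ions, and sodium adducts would not compensate. I must count ammonium acetate too. Using I = ½Σcᵢzᵢ² over all ion concentrations and charges, I am already at 100 mM, and the suggestion takes me to 150 mM.

I will go down to 20 mM ammonium acetate and omit NaCl. Since this behaviour rests on evidence from one protein, I will check that the compact share of intensity across all charge states rises.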